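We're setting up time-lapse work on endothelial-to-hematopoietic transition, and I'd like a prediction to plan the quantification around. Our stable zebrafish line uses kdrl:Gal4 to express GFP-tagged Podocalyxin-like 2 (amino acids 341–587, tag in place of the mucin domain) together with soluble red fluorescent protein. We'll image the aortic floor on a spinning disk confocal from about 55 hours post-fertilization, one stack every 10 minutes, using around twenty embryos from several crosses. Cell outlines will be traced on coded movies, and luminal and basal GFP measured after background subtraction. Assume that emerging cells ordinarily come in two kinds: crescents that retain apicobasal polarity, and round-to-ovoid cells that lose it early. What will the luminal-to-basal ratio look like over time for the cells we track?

If I imagine this giving a wrong answer despite coded tracing, I first suspect the reporter, since every embryo carries it. Excess truncated Podocalyxin could disturb polarity and round cells up. But both kinds occur ordinarily by your premise, so it would have to convert most crescents to erase the distinction. That seems unlikely in a viable stable line with the bulky mucin domain removed. Shifted proportions are more plausible, and I'd check those against expression level and a neutral membrane marker.

I also wonder about resolution. In flat endothelium, the two membranes can lie within a few hundred nanometres, blurring the ratio towards one regardless of polarity. Emerging cells are several micrometres thick, so this should mainly affect the earliest frames and thin edges. I'd measure across the cell body, using the red signal to confirm separation.

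I therefore expect two kinds of trajectory. Crescents should keep a ratio clearly above one as the luminal membrane invaginates, possibly rising as it folds, until release makes the two faces hard to define. Round-to-ovoid cells should fall towards one early, or already be there when first tracked, and stay there. I'd classify shape from the red channel, align tracks to release and analyse the groups separately.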